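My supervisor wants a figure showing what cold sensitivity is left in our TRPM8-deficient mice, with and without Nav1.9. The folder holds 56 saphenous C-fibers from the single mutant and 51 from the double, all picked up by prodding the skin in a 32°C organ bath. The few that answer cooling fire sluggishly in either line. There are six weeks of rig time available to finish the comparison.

These files describe the common fibers. By the 3/n rule, a type making up 5–6% could be absent from either set by chance, even if prodding excites it. Should that type carry the strongest cold responses, my figure would show too little sensitivity and a false resemblance between lines.

I'll use the six weeks to hunt with ice in both mutants and wild types. The bath goes up to 34°C with extra flow, since 32°C could conceal fibers activating around there. For each filament with C activity and one to five mechanical fields, I'll hover a 1 cm³ cube slowly across the corium, keeping clear of the tissue. Any prompt burst gets a ring, a single-unit check, rewarming, a 60-second ramp to about 7°C and a mechanical test. I want at least 100 filaments per mutant, counting the blanks.

The figure will show the two searches side by side. Only prodded units contribute to percent responders, and I'll collect some at 34°C too. A handful of hits won't prove channel dependence without pharmacological support.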